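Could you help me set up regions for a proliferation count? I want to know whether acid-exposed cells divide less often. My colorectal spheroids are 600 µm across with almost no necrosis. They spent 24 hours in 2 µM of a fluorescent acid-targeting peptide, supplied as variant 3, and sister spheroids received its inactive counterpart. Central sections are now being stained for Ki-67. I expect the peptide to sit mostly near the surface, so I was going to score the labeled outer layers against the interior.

Plan on scoring the core as your acidic region. Your probe, pHLIP, probably stays in membranes once acidity drives it in, so a day of accumulation outweighs slow penetration. Expect a moderate rim, a trough about 50-100 µm deep, and a much brighter center. The rim is nonspecific, so your proposed regions would reverse the comparison.

Profile both peptides in 20 µm depth bins after subtracting background. Count Ki-67 where only the active peptide rises beyond the trough, and compare with shallower cells. Confirm those boundaries yourself, since evidence covers just one line.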